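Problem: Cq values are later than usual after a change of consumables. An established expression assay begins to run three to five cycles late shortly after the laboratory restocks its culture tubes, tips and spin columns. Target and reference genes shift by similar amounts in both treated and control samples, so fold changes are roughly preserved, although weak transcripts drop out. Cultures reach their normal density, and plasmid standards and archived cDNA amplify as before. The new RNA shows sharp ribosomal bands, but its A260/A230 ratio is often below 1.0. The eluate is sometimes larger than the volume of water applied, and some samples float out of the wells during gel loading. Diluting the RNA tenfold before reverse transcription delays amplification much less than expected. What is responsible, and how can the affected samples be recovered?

The new spin columns are most likely carrying wash buffer into the eluate and inhibiting reverse transcription. Residual ethanol explains the extra volume and floating samples, while the low A260/A230 suggests accompanying guanidine salt. A tenfold dilution should cost about 3.3 cycles, so the smaller delay indicates that an inhibitor is being diluted out. The RNA is intact and should be recoverable.

There are three practical ways to rescue it.

- Reprecipitation removes both contaminants and is the best default. Add 0.1 volume of 3 M sodium acetate at pH 5.2, 2.5 to 3 volumes of ethanol and 10 to 20 µg of glycogen. Leave at −20°C for at least an hour, then spin cold at 12,000 g or more for 20 to 30 minutes. Wash twice with 75% ethanol, remove the last droplets, air-dry for five minutes and dissolve in RNase-free water.
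- A trusted cleanup column is quicker for many samples, although some RNA will be lost.
- Diluting the RNA before reverse transcription may suffice for abundant targets, but is unlikely to restore weak ones.

Try the cleanup on two or three samples first, and reverse transcribe equal amounts before and after. Cq values should return to normal, with the expected dilution spacing and an A260/A230 approaching 2, although dilute RNA can still read low. If inhibition persists, repeat the cleanup or extract retained material with the previous columns.

For future preparations, check that the wash buffer was made up correctly and add an extra final wash. Spin the empty column in a fresh collection tube at full speed for two minutes, keep its tip clear of flow-through, and let it stand open briefly before eluting. If the eluate still exceeds the volume applied, change the column lot or supplier.

Make fresh cDNA from every sample in a comparison after the same cleanup. Inhibition varies between tubes and transcripts, so the existing fold changes are only provisional.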